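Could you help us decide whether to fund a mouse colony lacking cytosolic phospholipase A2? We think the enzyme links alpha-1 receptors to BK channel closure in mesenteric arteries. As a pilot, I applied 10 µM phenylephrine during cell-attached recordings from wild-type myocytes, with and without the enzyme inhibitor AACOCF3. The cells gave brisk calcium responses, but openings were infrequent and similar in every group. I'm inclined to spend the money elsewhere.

Postpone the decision until you have an inhibitory response to block. Phenylephrine's calcium signal favors BK opening and could conceal closure, especially from such a quiet baseline. Avoid calcium depletion as a fix, because your candidate enzyme needs calcium.

1. Bathe cells in saline containing 1.8 mM calcium and apply 1 µM ionomycin until activity settles at a higher level.
2. Add phenylephrine in continued ionomycin. Image parallel cells to ensure calcium goes no higher.
3. Measure the average number of open channels, NPo, over several stable minutes per condition. Score suppression as 1 − NPo(after phenylephrine)/NPo(preceding plateau). Check vehicle-treated cells for rundown and opening amplitudes for voltage drift.
4. Repeat in separate cells given 20 µM AACOCF3 before phenylephrine, using their inhibitor-plus-ionomycin activity as the denominator.

If suppression emerges and AACOCF3 largely prevents it, you have grounds for the colony, although its importance at normal calcium remains unmeasured. If suppression is absent or survives the inhibitor, the case weakens. This strategy rests on modest evidence from a different agonist and vessel, so establish it in your wild-type cells before ordering animals.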